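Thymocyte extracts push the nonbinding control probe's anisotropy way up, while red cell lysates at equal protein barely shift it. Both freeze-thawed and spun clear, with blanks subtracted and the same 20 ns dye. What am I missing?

Most likely DNA, along with RNA. Thymocytes are nearly all nucleus, while mammalian red cells have none, so matching protein leaves the samples wildly mismatched in chromatin. Freeze-thawing releases it, and a clearing spin leaves plenty of soluble nucleic acid behind. A probe that ignores your target can still bind this, and if your 20 ns dye is a triangulenium such as ADOTA or DAOTA, that family of flat, cationic dyes is known to bind DNA. Long nucleic acids may also slow tumbling by raising viscosity. Blank subtraction can't correct for either.

The quickest test is to treat an aliquot with Benzonase at about 100 U/mL with 5 mM MgCl2 and EDTA-free protease inhibitors. Start with 90 minutes at 37 °C, or go colder for an unstable target. Spin at 20,000 g for 20 minutes at 4 °C, and compare it with a mock-treated aliquot and probe in buffer. Increase the dose or time until the reading plateaus. Alongside, titrate purified DNA into the control probe in buffer, from roughly 1 to 300 µg/mL. If digestion lowers the anisotropy and DNA alone raises it, you have your answer. Running the unconjugated, quenched dye too will tell you whether the dye or the probe is responsible.

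If nuclease doesn't help, or makes things worse, suspect sticking to histones and other basic proteins, especially with a negatively charged probe. Try 150 and 300 mM salt with 0.01% Tween 20, checking that your real binding survives. Viscosity's share is uncertain. A long-lived dye is sensitive to it, but DNA thickens the bulk solution far more than it slows a small probe's rotation, so improvement with nuclease alone doesn't prove viscosity was the cause.

For the next preparation, if your target is cytosolic, you can skip the freeze-thaw. Lyse fresh cells for five minutes on ice in isotonic buffer with 0.1% NP-40, pellet the intact nuclei at about 500 g, then clear the supernatant hard. RNA will remain, so still test nuclease. If you need the nuclear contents, make nuclease routine, and change dyes if the sticking persists. Digest before setting a detection limit, since subtracting the control probe's offset can't restore lost range, and blot to confirm your target stays intact and soluble. Either way, use identically treated thymocyte extract plus excess unlabeled competitor as your baseline, because red cell lysate is mostly hemoglobin and makes a poor matrix control.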